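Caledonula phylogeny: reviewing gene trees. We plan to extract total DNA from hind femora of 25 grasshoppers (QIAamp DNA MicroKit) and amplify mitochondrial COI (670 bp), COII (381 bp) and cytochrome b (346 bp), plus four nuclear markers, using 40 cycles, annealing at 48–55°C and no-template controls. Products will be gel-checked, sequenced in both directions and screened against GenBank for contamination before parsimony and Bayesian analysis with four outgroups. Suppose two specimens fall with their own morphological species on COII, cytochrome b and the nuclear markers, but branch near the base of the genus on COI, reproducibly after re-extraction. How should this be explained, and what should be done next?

The useful clue is that COI disagrees with the other mitochondrial genes. They are inherited together, essentially without recombination, so introgression or retained ancestral lineages should move all three. Contamination is also unlikely given the re-extractions, provided your blanks are clean and the sequences match nothing else handled in the lab.

Grasshoppers, however, carry many nuclear copies of mitochondrial DNA, and total DNA offers these to your primers. An old copy evolves more slowly than its mitochondrial counterpart and can branch near the base of the genus. A primer mismatch in the true gene could favour that copy every time, so reproducibility is no reassurance, and a GenBank search would still return grasshopper COI.

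These two sequences are most likely nuclear pseudogenes, and you should not treat them as evidence of basal lineages. Check for stop codons under the invertebrate mitochondrial code, frameshifts, double peaks and excess amino acid changes, remembering that an intact reading frame doesn't clear them. Then recover COI with different primers or from a long mitochondrial amplicon extending into COII. I expect the recovered sequences to group with their own species. Meanwhile, code COI as missing for those two specimens, keep their other markers, and screen the remaining mitochondrial sequences in the same way.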